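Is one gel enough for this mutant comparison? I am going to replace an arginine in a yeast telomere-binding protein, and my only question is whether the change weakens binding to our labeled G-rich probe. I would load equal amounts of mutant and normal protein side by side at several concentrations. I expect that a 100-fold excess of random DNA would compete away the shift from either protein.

Yes, that design answers your question. Competition by random DNA becomes a trap when you use it to declare a protein nonspecific, which requires comparing both strands, the duplex and scrambled controls. You are comparing two proteins on one probe, and that works however selective either is.

Keep the probe, buffer and incubation identical, include concentrations below saturation, and calculate shifted signal divided by total signal in each lane. If the mutant reproducibly shifts less at equal protein amounts, conclude that the mutation weakens binding to this probe.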